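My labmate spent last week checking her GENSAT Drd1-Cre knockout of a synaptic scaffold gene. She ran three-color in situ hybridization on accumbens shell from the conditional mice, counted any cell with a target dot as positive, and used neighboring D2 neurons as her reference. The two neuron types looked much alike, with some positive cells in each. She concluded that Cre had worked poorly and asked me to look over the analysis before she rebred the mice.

Her comparison cannot distinguish failed deletion from loss in both populations. This driver can take the transcript out of most shell D2 cells as well, although evidence beyond one gene is lacking. Her remaining positives may be background, because probes against deleted exons can flag roughly a fifth of cells in a complete knockout.

Before rebreeding, she should stain Cre-negative, germline-null and conditional tissue together, set thresholds on the first two, and rescore blind. Each population's positive fractions then give its retention as (conditional − null)/(Cre-negative − null). Two low values would mean effective but unselective loss.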